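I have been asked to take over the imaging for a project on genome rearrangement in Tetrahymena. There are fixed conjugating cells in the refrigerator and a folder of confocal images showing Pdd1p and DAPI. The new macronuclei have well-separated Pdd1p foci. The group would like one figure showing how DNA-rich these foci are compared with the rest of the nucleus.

I should base this figure on an anti-DNA antibody, with fluorescence in situ hybridization (FISH) as support. Measuring the existing images would suggest depletion, since these foci take up little DAPI. Yet they label intensely with the antibody and gather germline-limited DNA, so enrichment is the likelier truth.

Could I get away with another dye? I couldn't trust it without an antibody comparison, because the reason for the weak staining is unexplained.

I need a sequence-independent antibody to double-stranded DNA, from a different host than our anti-Pdd1p. I'll titrate it and the permeabilization until contrast stabilizes, treating bright rims as possible penetration trouble. Pdd1p will define the foci, and I'll fill holes in the DAPI nuclear mask so they aren't discarded.

For each DNA label, I'll plot (focus mean − background) / (nucleoplasm mean − background). DNase should erase the antibody signal, RNase should spare it, and omitting that antibody should leave its channel dark. FISH against an eliminated repeat will test whether that DNA is present.

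This isn't a validated concentration assay, so my axis will read "relative staining."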